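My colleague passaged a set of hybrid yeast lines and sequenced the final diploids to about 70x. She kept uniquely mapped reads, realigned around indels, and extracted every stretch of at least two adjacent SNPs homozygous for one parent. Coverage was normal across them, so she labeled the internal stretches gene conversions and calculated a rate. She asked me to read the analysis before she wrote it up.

The read processing is sound, but the rate depends on calls that it cannot guarantee. Two or three neighboring SNPs may sit on the same misaligned reads and all look homozygous. Across a whole genome, such errors can add appreciably to the few real events. Normal coverage argues against deletion without showing that heterozygosity was lost.

I would recalculate using only runs of ten or more SNPs, filtered before any merging. The remainder should be listed as candidates, with the conversion label removed.

Support for exactly ten is limited, and her caller may do better. To find out, she should sporulate several of these lines and sequence all four spores of a tetrad from each. A 4:0 pattern confirms a tract, while 2:2 or 3:1 refutes it. She should tabulate the refuted fraction by SNP count and use the lowest threshold that leaves no refuted tracts.

The write-up should show the rate at several thresholds and acknowledge that real short conversions will be missed. Any that she confirms through spores or Sanger sequencing can be reported separately.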